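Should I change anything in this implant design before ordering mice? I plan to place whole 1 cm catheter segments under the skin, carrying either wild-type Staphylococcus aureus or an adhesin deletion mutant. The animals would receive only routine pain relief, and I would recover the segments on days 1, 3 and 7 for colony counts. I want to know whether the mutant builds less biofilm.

Your whole segments are fine. They become a concern when you test a systemic antibiotic, because an active drug can look ineffective on intact tubes. That is when you would compare them with pieces split lengthwise and implanted lumen down. Your mice get no antibiotic, and you are measuring biofilm formation alone, for which intact pieces are the right choice. Cut them from one batch, plate spares to learn how many cells of each strain go in, and implant them whole. Then compare the strains at each time point, using each mouse's mean log10 CFU.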